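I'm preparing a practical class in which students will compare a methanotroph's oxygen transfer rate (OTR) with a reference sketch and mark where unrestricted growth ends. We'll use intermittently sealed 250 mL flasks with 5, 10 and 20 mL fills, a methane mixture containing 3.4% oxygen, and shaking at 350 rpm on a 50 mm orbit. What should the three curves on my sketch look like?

Before borrowing the textbook drawing, ask whether the source stays constant while it is being used. A large reservoir hardly changes as demand rises. A small one is drawn down, and if its level drives the flow, supply gets harder just when more is wanted.

Your headspace contains only about a sixth of the oxygen it would with air. The level drops appreciably while the valves are closed, and slips lower as the cultures respire faster. This probably helps shape the curve, although the cells' affinity for oxygen may share the responsibility. Given a sharply cornered sketch, students would think that good cultures had failed, or mark the end of unrestricted growth hours too late.

Draw three curves that share an exponential start and then peel away into broad shoulders, each taking several hours to flatten. The 20 mL curve should bend first and the 5 mL curve last. Estimate each ceiling as the transfer coefficient times the oxygen saturation concentration for your feed, allowing for plateaus slightly below it. At your settings, expect roughly 23, 14 and 8 mmol/L/h for 5, 10 and 20 mL. Label the time axis as approximate, and have students plot ln(OTR) and put their mark where it ceases to be straight.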